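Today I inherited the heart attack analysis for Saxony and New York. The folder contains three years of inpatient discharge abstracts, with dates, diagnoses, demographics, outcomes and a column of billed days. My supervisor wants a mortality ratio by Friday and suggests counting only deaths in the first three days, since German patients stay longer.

I need to know who gets into these files. Someone who dies an hour after reaching a Saxon hospital normally becomes an inpatient on the bill. In New York, that person may remain an outpatient, invisible to me. Saxony would look worse for the same outcome. A three-day window would probably magnify this, because arrival-day deaths would make up more of the total.

I will confirm the billing rules and plot deaths by day of stay. Billed days may round zero up to one, so I will use the dates.

With emergency records, I could add the missing deaths to numerator and denominator. Lacking them, I must remove same-day stays from both regions, survivors included. My rate becomes (30-day hospital deaths − same-day deaths)/(all stays − same-day stays).

On Friday I will show this beside the conventional version, both standardized by age and sex with transfers retained, and repeat them for ST-elevation cases. I should explain that the restricted rates understate mortality, hide some early care and still include brief overnight stays. Whatever gap survives is no verdict on quality.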